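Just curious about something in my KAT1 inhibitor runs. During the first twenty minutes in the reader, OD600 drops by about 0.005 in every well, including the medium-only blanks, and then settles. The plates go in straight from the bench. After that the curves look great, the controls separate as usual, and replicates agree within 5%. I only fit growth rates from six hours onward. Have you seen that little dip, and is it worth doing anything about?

That dip is a common warm-up effect, and it isn't worth changing anything. The likeliest source is faint condensation clearing from the lid or seal as the plate reaches temperature, with the optics settling or tiny bubbles clearing as other possibilities. Since the blanks do it too, it isn't your cells or inhibitors, and it ends hours before your fits begin.

- If you subtract a single blank value, take it after the first half hour, since a 0.005 offset can bias log fits at low OD. Subtracting blanks at each time point already handles this.
- If you ever need those early readings, prewarm the plate and lid for 15 to 20 minutes.

With separating controls and replicates within 5%, carry on as you are.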